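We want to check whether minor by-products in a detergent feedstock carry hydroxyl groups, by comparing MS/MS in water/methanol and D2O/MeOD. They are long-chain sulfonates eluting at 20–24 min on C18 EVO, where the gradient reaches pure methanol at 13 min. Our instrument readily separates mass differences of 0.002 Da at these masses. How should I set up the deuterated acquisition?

Mistaking carbon-13 for deuterium is the familiar hazard, but they differ by 0.0029 Da, which you can resolve.

The harder choice is timing, because your analytes emerge on a plateau of solvent composition. There, retention in one eluent can be a poor guide to retention in another. Nobody has established why, though a ramp probably suppresses differences that a plateau lets through. Copy over 20–24 min and you risk fragmenting background after the by-products have left.

Polar-headed, long-tailed surfactants from the methanol hold can arrive up to about 10 min sooner in D2O/MeOD, as narrow peaks close to the top of the gradient. Keep your inclusion list active from 11 min until after 24 min, because not every late peak moves. List each normal anion mass and that mass plus 1.00628 per possible hydroxyl, isolating about 1 m/z. Match across the same interval by accurate mass and corresponding fragments, and narrow it only after running late surfactant standards in both eluents.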